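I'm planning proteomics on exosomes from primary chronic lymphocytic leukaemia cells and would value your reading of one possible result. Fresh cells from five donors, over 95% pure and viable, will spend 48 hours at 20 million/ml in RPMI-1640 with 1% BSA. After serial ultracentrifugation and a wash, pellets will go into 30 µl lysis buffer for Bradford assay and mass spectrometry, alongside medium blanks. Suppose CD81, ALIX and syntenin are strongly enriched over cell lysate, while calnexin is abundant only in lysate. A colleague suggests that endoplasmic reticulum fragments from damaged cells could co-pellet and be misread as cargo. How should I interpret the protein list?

Your colleague's mechanism is real, since some CLL cells will die over 48 hours and ER fragments can sediment with exosomes. Medium blanks would not reveal them, because the blanks contain no cells. But those fragments would carry calnexin, an abundant integral ER membrane protein. For ER to account for much of your list, calnexin should be prominent in the pellet, and in your scenario it is not.

The comparison could still mislead if something else made calnexin look scarce. The pellet comes from medium containing 10 mg/ml BSA, whereas washed-cell lysate has very little. Even after a wash, micrograms of albumin could remain and inflate the Bradford reading, so equal protein loads would contain unequal amounts of cell-derived material. That error does not cancel between pellet and lysate. However, it dilutes CD81, ALIX and syntenin just as much as calnexin, so it does cancel when you compare those markers with one another. Albumin cannot produce strong enrichment of three vesicle markers alongside loss of calnexin. Its likely costs are an overstated yield and poorer detection of scarce proteins.

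I would therefore read the list as the proteome of an exosome-enriched small extracellular vesicle preparation from CLL cells, with ER fragments at most a minor contributor. Search against bovine as well as human sequences, flag proteins found at comparable levels in the blanks, and give most weight to those consistently enriched over lysate across donors. An isolated, faint ER hit would need a density gradient or protease protection test before you called it cargo, and these markers do not prove that every vesicle is endosomal. Neither limit undermines the main result, and you can reasonably treat the reproducible, enriched proteins as vesicle-associated.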